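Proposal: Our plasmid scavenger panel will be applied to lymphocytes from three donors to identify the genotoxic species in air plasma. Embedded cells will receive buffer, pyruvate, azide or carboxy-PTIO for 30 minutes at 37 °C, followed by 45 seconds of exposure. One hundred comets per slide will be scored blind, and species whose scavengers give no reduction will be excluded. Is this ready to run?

Review: As written, no additive is ever observed apart from the insult it should counter. Such designs cannot separate an ineffective protectant from one that protects while doing harm of its own, and cell-free validation misses any harm that requires a cell. Your exclusion rule could therefore eliminate an important species merely because its scavenger is toxic.

Carboxy-PTIO is the particular concern. Despite protecting plasmid, it can extensively damage lymphocyte DNA unaided. Experience varies among laboratories and cell types, so this needs a local check.

Before running, please screen every scavenger and solvent on unexposed lymphocytes under identical conditions, alongside buffer and a positive control. Where damage exceeds buffer beyond replicate scatter, cut the dose or incubation and verify plasmid protection again, or substitute another compound. Keep those unexposed groups in the main experiment, and amend the rule so that a high scavenger-only score yields "undetermined, confounded by reagent damage".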